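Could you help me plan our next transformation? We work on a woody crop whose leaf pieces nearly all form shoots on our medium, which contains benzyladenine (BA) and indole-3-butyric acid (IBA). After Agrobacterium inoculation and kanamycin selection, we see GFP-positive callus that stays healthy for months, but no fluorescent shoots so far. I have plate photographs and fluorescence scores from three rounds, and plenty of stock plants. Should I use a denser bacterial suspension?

Your callus keeps fluorescing, so DNA delivery works and the block lies in shoot formation. Infected cells under selection may need different hormones from untreated leaves, and extra bacteria will not supply those.

Screen the medium again, using inoculated explants on kanamycin. Change the auxin itself, because indole-3-acetic acid (IAA) can succeed where more IBA does nothing.

Cross BA at 1.5, 2.0, 2.5 and 3.0 mg/L with each auxin at 0.1 to 0.5 mg/L in steps of 0.1. Wider steps can miss the response. Include your present recipe as a control. Keep every explant on its assigned hormones from preculture through shoot formation, transferring every two weeks.

At success rate p, about 3/p explants give a 95% chance of at least one shoot. For 2%, use 150 per treatment, spread over at least four plates and several infection batches.

Rank media by independent fluorescent shoots per inoculated explant. Confirm rooted plants by transgene PCR, negative vir PCR and Southern blotting. The evidence for IAA comes from one grapevine cultivar, so let your own screen decide.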